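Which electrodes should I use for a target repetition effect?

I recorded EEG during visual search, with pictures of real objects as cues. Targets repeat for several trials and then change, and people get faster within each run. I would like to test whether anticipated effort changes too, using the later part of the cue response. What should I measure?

Best answer: Real-object pictures tend to produce a late frontocentral negativity that weakens as the target repeats. Treat that upward voltage shift as the usual late positive component and you will mistakenly infer increasing effort.

First inspect mastoid-referenced Fz, Cz and Pz, plus a 475–700 ms map, with repetitions averaged together. Centroparietal positivity supports the conventional label. Sustained frontocentral negativity suggests a negative slow wave, so measure signed mean Cz voltage in that window and read less negative as smaller. Quantify the preceding N2 (200–250 ms) and N400 (350–450 ms) on their own.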